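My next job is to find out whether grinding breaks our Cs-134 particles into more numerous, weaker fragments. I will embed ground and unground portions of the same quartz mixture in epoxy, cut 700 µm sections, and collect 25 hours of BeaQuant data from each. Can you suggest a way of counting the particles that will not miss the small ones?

The usual first move is to set a threshold just over background and accept whatever exceeds it. Here that would also admit surface air pockets, which produce weak hotspots in epoxy of this thickness. A bubblier mount could then pass for a more fragmented sample. Rotating the section would not help, as its pockets would rotate too.

Your most useful step is to polish both sets down to less than about 100 µm. This is no sharp boundary, but such thin sections give hardly any pocket hotspots. Dust and electronics can still add spots, so follow up with a look at when the counts arrive.

First, save the event times for the entire run, including its opening hours. Next, register an electron micrograph to each map so that you can see which spots fall on cavities. In every run, pick out a few particles verified by elemental mapping, making sure that some are faint. Add a few cavities remote from particles and one intact area with no activity.

Now make 25 one-hour bins. For every reference and candidate, plot the percentage of its total counts that falls in each hour. An unchanging rate gives about 4% per hour. Averaged over a group, Cs-134 particles keep a constant rate, whereas pockets gain for roughly 4–10 hours and then reach a plateau. Dust and electronic artifacts tail off. Both sorts of false signal are far more erratic than particles.

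How reliably this identifies any one fragment is still unsettled, so read each curve alongside the micrograph. If a section has to remain thick, pay particular attention to the faint verified particles, because you cannot presume that they will be steady there.

Discount a climbing spot as a probable pocket only when the cavities climb and both the verified particles and the blank are flat. Then base your grinding comparison on the screened counts from the thin sections.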